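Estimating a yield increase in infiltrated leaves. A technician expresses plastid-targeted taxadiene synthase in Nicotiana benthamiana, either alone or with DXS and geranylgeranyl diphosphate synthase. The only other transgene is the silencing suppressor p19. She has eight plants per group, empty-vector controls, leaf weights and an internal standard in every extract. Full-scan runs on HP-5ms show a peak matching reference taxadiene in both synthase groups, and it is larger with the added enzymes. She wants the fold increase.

Integrate the taxadiene peak at m/z 272, using 122 as a qualifier, and divide each area by the internal standard area and the leaf mass. Divide the mean for the boosted plants by the mean for the synthase-only plants. Treat each plant as one replicate and give a confidence interval, conveniently calculated from log-transformed values. Check as usual that the empty-vector trace is blank there and that the largest peaks lie within the detector's linear range.

This calculation can mislead when HMG-CoA reductase, especially its truncated form, is overexpressed in this plant. That treatment raises a host compound which elutes just before taxadiene and shares its main ions. It then has to be identified by m/z 218, 203, 175 and 147 and by expressing the reductase without the synthase.

None of these plants received that reductase, and the peak matches the reference spectrum in both groups. DXS and geranylgeranyl diphosphate synthase feed the plastid route that the synthase uses, so a severalfold rise is plausible. The existing separation is adequate, and the ratio can be reported as the increase in taxadiene.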